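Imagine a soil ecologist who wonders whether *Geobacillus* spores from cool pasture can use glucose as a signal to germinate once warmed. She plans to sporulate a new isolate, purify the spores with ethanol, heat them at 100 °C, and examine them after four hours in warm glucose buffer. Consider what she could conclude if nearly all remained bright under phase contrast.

**1. How does such a count arise?** Germinating spores turn grey or dark, so bright ones have not responded. The count reflects their preparation as well as the sugar.

**2. Would it show that her isolate ignores glucose?** No. In laboratory *Geobacillus* strains, ethanol or heat alone activates spores, but ethanol followed by heat essentially abolishes glucose germination. She should assume her isolate shares that risk.

**3. What should she do?** She should wash once with water, use 50% ethanol for 1 h at 25 °C, wash four times with water, and assay without heat activation.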